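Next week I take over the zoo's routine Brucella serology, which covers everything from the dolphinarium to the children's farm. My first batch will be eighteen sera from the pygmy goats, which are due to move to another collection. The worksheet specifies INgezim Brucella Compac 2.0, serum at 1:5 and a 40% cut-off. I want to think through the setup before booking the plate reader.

I would change this worksheet for dolphins. At 1:5, the kit calls about a quarter of zoo dolphins considered brucellosis-free positive, which is why their sera are run at 1:20. My batch comes from goats, however, and 1:5 is the manufacturer's own dilution for sheep and goats. Extra dilution would take me outside the instructions and could hide a weak positive.

I will run all eighteen at 1:5, read optical density (OD) at 450 nm, calculate 100 × [1 − (sample OD / negative control OD)], and apply the 40% cut-off as written.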